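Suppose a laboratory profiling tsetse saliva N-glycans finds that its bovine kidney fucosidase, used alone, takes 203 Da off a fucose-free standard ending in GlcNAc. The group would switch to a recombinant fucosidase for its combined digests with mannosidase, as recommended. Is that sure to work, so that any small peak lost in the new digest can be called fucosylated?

A peak disappears whenever its glycan is cut into something that elutes elsewhere, whichever sugar comes off. Its loss therefore identifies fucose only if fucose removal is the sole way to lose it.

Fucose accounts for 146 Da and GlcNAc for 203 Da, so the supposed result shows glucosaminidase activity. Removing GlcNAc exposes an arm to mannosidase, allowing a fucose-free glycan to vanish. A recombinant enzyme is the first thing to try, but its success is not guaranteed.

Two requirements follow. The replacement must leave GlcNAc in place, so incubate the fucose-free standard with and without it, matching the combined digest's buffer, dose and time. It must also remove fucose, so confirm that it cleaves a fucosylated standard.

Those tests describe the enzyme, while an assignment needs evidence about the glycan. Digest a separate sample aliquot with β-N-acetylglucosaminidase, beside an undigested control, to reveal terminal GlcNAc, and measure the undigested glycan's mass. Adopt the replacement if it passes both tests, and count a peak only when its composition contains fucose.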